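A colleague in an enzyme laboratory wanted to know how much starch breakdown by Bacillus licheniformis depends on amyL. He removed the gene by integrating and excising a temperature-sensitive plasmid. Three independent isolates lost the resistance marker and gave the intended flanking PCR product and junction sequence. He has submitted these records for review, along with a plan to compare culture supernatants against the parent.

A quick conclusion would credit all remaining starch breakdown to other enzymes before amyL had been shown to be gone. His records establish only a changed native locus and a lost marker. In Bacillus subtilis, this style of construction can leave a target copy elsewhere, even from a single-copy parent. Such a copy could supply activity if expressed. The evidence is slight and does not establish that B. licheniformis behaves alike, but he can cheaply check his own isolates.

After colony purification, he should confirm vector loss by backbone PCR, then amplify with two primers entirely within the removed part of amyL. These must avoid the homology arms, retained coding ends and sequence shared with related genes. The run needs parental DNA as a positive control, a no-template control, and an unrelated locus amplified from every isolate's DNA.

An absent internal product with working controls shows that the tested segment is missing throughout the genome. He should restreak positive isolates, retest fresh DNA and discard any that remain positive before comparing supernatants.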